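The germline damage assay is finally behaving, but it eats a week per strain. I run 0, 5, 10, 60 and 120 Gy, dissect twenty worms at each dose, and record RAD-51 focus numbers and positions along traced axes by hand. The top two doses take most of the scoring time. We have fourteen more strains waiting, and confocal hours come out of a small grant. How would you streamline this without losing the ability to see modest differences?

I'd drop 60 and 120 Gy from the routine screen. Crowded foci merge, and such doses can erase the normal arm bias even in wild type, so they cost the most while being least likely to reveal modest differences. First, reanalyze your finished strains using only 0, 5 and 10 Gy to confirm that the conclusions hold. At one hour, 5 Gy may add only three or four foci per mid-pachytene nucleus, so swap it for 20 Gy if the signal is too small.

Next, separate counting from tracing. Count foci per nucleus in one defined pachytene zone using 3D spot detection in Fiji, checked against about fifty nuclei you've already scored. Trace axes only where position matters, at 0 Gy and one dose of 30 Gy or less, where the arm bias tends to persist. Dose responses vary between labs, so check counts and positions in wild type first. Keep the axis stain everywhere so you can trace later.

Dissect about ten worms per dose, image five good gonads, and score ten to fifteen nuclei in each, blind, on three independent days. Extra gonads and days buy more sensitivity than extra nuclei. Use your existing variance to check that this detects the smallest difference you care about, say 20%.

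Run three or four strains per batch with a shared wild-type control, staggering irradiation to keep fixation times equal. Image only the scoring zone, and check slides on a widefield microscope before booking the confocal. Save time courses and higher doses for hits, or for strains you suspect fail only under heavy damage, which a cheap embryo survival assay at 60 Gy can flag.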